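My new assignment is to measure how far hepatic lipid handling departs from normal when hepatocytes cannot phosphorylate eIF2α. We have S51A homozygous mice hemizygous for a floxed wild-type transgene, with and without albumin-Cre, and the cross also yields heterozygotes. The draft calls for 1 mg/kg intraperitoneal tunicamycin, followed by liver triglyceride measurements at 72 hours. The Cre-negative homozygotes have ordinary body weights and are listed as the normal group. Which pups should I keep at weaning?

Above all, I need to keep the Cre-negative heterozygous transgene carriers, because they will be my normal group under stress. They have an endogenous wild-type allele, and we are breeding them anyway. I'll add wild-type mice if haploinsufficiency is a concern.

The draft would cost me my controls. Despite their ordinary weights, rescued homozygotes suffer extensive hepatocyte death at this dose and die within three days, whereas most heterozygous carriers live. Too little wild-type protein is probably why, though patchy expression is possible. Even before they die, calling them normal could make me underestimate the lipid defect.

I'll still keep them as a separate group of possible partial loss-of-function mutants. Comparing Cre-positive mice with them tells me what hepatocyte deletion changes, while comparing with the heterozygous carriers tells me the distance from normal.

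The 72-hour harvest also has to move. I'll try 24 hours or sooner first, watching weight, clinical signs and ALT with humane endpoints. Later sampling would need a lower-dose pilot. I am keeping all three genotypes and booking an early harvest.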